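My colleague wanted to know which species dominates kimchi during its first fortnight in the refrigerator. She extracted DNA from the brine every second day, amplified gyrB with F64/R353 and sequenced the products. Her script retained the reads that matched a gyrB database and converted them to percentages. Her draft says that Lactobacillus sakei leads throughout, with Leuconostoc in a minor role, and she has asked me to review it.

Such reads come from two genes, because these primers also amplify the paralogue parE in Firmicutes. It supplies roughly 60–90% of Leuconostoc reads but only 30% of L. sakei reads. Her filter therefore cuts Leuconostoc counts 2.5- to 10-fold and L. sakei counts only about 1.4-fold, which could reverse the ranking.

She should reassign the unfiltered reads against both genes, then divide each species' gyrB plus parE reads by the sample's total for both, without halving anything. These proportions remain semiquantitative, so she should check a few brines by species-specific qPCR before naming the dominant species.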